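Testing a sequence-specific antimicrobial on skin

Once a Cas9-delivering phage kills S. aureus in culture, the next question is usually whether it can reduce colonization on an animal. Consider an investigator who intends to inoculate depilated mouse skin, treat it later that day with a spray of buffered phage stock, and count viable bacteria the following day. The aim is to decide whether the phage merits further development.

The spray should be replaced with a swabbed hydrogel. On mouse skin, phage sprayed in plain liquid fails to lower counts detectably even at a multiplicity of infection of 500, whereas the same quantity applied in gel lowers them. The favored explanation, still unconfirmed, is that bacteria on a drying surface cannot make enough Cas9 and guide RNA to die.

Multiply the CFU per site by 500 to obtain the particle dose, mix that dose into hydrogel, and swab it over the whole site. Treat control sites with non-targeting phage in the same gel, and compare viable counts at 24 hours.

Is the gel certain to work? No. It works for ϕSaBov-Cas9-nuc in Dynarex hydrogel against a bovine isolate on depilated, alcohol-treated mouse skin, within hours of colonization. Other phages, gels and strains, human skin and long-standing carriage may respond differently, and the matched control is how you find out. None of that uncertainty makes plain liquid a safe choice. Begin with gel, and postpone any increase in dose or change of construct.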